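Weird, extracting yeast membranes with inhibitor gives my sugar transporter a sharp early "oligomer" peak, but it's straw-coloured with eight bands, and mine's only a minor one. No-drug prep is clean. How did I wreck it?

You probably haven't wrecked it or made an oligomer. A sharp, coloured peak with eight bands suggests a yeast respiratory complex, such as cytochrome c oxidase or bc1. Run an absorbance scan: a peak around 410 to 425 nm indicates haem, and dithionite-reduced bands near 445 and 605 nm favour oxidase, while 553 and 562 nm favour bc1. MS searched against the yeast proteome will identify it.

There are three likely routes, in this order:

1. The inhibitor prompted your transporter to associate with that complex, making yours one band among many. This doesn't happen in every system, and drug or solvent may simply change what is extracted. Compare small extractions with no addition, vehicle and drug, using one membrane batch and the same detergent to protein ratio. Keep DMSO at or below 1% and check the pH. Association predicts that the bands follow your transporter through a second pulldown.

2. Your transporter's recovery fell, leaving resin free for contaminants. Blot the pellet, extract, flow-through and eluate. If it stays in the pellet, lower the drug concentration, and if it flows through, bind for longer.

3. The preps differed by chance in mitochondrial content or washing, in which case the matched extractions will look alike. For a His tag, use less resin and wash with 30 to 40 mM imidazole, or add tag cleavage and reverse IMAC.

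The easiest fix is to purify without drug and add it afterwards. Check this run's fractions at the usual elution volume, as free transporter may still be there. For cryo-EM, keep the early peak too, since even a nonphysiological partner can aid alignment. The shift doesn't prove inhibitor is bound, so dose again after purification and check the pocket density.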